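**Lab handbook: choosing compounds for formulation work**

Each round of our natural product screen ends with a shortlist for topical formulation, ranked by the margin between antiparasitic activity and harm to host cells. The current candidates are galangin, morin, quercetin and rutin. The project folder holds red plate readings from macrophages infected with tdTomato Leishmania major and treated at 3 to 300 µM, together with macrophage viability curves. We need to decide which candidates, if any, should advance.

The ranking depends on sound IC50s, and for galangin, morin and quercetin these must come from amastigote counts. Flavonol aglycones can produce red background in macrophages at tens of micromolar, which washing and blank subtraction may not remove. It inflates IC50s unequally and can reorder the shortlist.

1. Set the exposure from an untreated time course. Forty-eight hours is a reasonable start, but reporter signal can fade after the second day of infection.
2. Infect and dose chamber slides beside fresh plates, so that both readouts describe the same infection. Include vehicle and miltefosine.
3. Fix the slides, stain with Giemsa, and count amastigotes under oil in 200–500 macrophages per culture. Compound fluorescence cannot affect this measurement.
4. Multiply percent infected by mean amastigotes per infected macrophage, which captures both the spread and the load of infection. Convert this index to inhibition as 100 × (1 − treated index/vehicle index), and fit the IC50 by nonlinear regression.
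5. Read washed, uninfected macrophages at every dose of every candidate, because cell-free blanks miss retained compound. Flag background beyond vehicle variation, and any dose-related rise in infected wells. Rutin, a glycoside, is likely to pass. Thresholds are poorly established, so measure them on our reader.
6. For unflagged doses only, calculate 100 × (1 − treated signal/vehicle signal) from background-corrected readings. Fit a curve only if those doses bracket 50%, to avoid extrapolating. Otherwise, list their inhibition values and use the counted IC50.
7. Confirm that the two miltefosine results agree. This verifies the reporter, although it cannot rule out interference from the candidates.
8. Divide each macrophage CC50, measured over the same exposure, by the accepted IC50, and rank the ratios. Hold back compounds near or below 1, because their apparent activity may reflect host damage.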